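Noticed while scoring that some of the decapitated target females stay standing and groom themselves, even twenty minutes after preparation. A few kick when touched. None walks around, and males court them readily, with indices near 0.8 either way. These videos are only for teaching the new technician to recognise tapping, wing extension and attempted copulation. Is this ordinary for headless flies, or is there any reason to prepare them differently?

Yes, that's ordinary, and there's no reason to prepare them differently. Standing, grooming and kicking are organised by the ventral nerve cord, so they carry on without the head, often for hours if the fly doesn't dry out. Indices near 0.8 show that they're perfectly good targets. Just keep them in a humid dish until use and discard any that stay collapsed.

For the training videos, tapping will be the hardest behaviour to spot, so include some close, slowed clips. Point out the grooming and kicking too, so the technician learns to score only the male. Headless females rarely mate, which gives you plenty of attempted copulations, but add one clip with an intact virgin if you'd like to show successful mating for comparison.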